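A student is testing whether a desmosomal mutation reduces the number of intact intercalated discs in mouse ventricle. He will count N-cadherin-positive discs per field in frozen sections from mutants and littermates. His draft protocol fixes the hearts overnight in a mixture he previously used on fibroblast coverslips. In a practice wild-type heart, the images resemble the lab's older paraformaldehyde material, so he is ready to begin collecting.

A hasty count could mistake poorly stained discs for absent ones and obscure a real genotype difference.

**1. Why is matching the older material insufficient?**

Overnight paraformaldehyde itself gives weak N-cadherin contrast, so both preparations may be poor. He should check his mixture's ingredients. Glyoxal recipes for coverslips contain acetic acid, and in heart as little as 0.8% can lower signal-to-noise around sixfold.

**2. What should he prepare?**

He should make 3% glyoxal without acid or ethanol by adding 1.5 mL of 40% stock to 18.5 mL PBS, and record its pH. After perfusing with PBS and then this solution, he should immerse the heart overnight at 4°C before washing, cryoprotecting and sectioning. Additives are optional variables to test one at a time.

**3. When can he trust the counts?**

Because the supporting evidence is sparse, he should first confirm clear discs in wild-type tissue. He can divide peak by valley intensity across discs, comparing with both 15-minute and overnight paraformaldehyde. He should then apply one preparation and counting threshold to both genotypes.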